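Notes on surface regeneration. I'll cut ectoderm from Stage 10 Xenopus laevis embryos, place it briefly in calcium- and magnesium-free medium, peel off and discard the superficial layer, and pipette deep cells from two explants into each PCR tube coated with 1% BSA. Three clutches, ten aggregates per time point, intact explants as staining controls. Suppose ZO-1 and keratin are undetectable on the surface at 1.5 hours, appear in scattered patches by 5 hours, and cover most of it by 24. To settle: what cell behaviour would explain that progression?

I need a source for the new surface: either deep cells become epithelial, or existing epithelial cells emerge and spread. My main worry is superficial cells surviving the peel, since they would tend to sort outwards and already make ZO-1 and keratin.

How many would I need? Two explants, each roughly 0.5 mm square with 40 µm of deep tissue, give about 0.02 cubic millimetres. That makes a ball roughly 340 µm across, with 0.35 square millimetres of surface. At around 500 square micrometres per cell, covering most of it takes roughly 400 to 500 cells. The original superficial layers held perhaps a thousand. They are pigmented and come away as a coherent sheet, so I might overlook ten or twenty cells, but hardly half the layer.

Could those few catch up? Divisions after gastrulation begins take several hours, and these cells subdivide their yolky cytoplasm with little growth. Even three divisions would turn twenty cells into only 160 smaller ones. Spreading their original area threefold would still cover less than a tenth of the surface. I would also expect exposed remnants to stain at 1.5 hours, given that the intact explants stain. Carryover could explain an occasional patch, but not near-complete coverage.

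Could the deep cells' normal radial intercalation explain it? Multiciliated cell and ionocyte precursors ordinarily insert into an existing epithelium, starting around neurula stages. Five hours is early for that, and there is no sheet here to enter, although they could join later.

I therefore read the progression as a mesenchymal-to-epithelial transition of deep cells at the aggregate surface. After the cells adhere and compact, some outer cells establish apical polarity, assemble tight junctions and organise keratin, producing the patches at 5 hours. Further conversion, together with spreading and joining of those patches, regenerates a largely continuous epithelium by 24 hours.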